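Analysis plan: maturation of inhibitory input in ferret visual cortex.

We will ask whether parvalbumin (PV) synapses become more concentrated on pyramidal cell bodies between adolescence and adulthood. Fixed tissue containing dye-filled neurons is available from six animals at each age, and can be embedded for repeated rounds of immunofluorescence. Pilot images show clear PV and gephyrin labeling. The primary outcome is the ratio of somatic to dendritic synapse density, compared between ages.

Synapses will be defined as PV boutons that contact the fill, contain synapsin and appose surface GABA-A receptor α1, initially within 0.15 µm in 3D. Because subunit composition can change with age, we will also evaluate γ2.

Gephyrin status will be recorded afterward and will never exclude a contact. In mouse neocortex, requiring it discards around 20–30% of somatic PV synapses and about 10% of dendritic ones. That depresses our primary outcome, and any developmental change in gephyrin could masquerade as redistribution. The mouse evidence is sparse, so we will borrow no correction factor.

Instead, correlative electron microscopy will identify a reference subset without regard to receptor staining. We will calculate four detection rates, one for each compartment at each age, as the fraction of reference synapses our rule recovers. Chance counts from a shifted receptor channel will be subtracted, and each remainder divided by its matching rate before densities are calculated.

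Ages will be compared with the animal as the replicate. We will present all contacts alongside receptor-confirmed contacts, and repeat the comparison across punctum thresholds.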